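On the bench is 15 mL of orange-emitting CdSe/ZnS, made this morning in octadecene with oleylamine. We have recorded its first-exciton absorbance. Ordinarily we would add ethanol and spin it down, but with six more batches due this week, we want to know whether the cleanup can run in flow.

It can, if you let the oil do the sticking. Pump the crude with methanol onto nonporous, octadecyl-silanized glass beads. Because the two liquids barely mix, the oil wets the beads and keeps the dots with it. Start with your usual ethanol and you get flocs with no grip of their own. Save it until you have captured the dots and washed with about two flush volumes of methanol, one flush being what clears 99.5% of a dye pulse. Then give half a flush of ethanol, which extracts more strongly, and elute with hexane.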